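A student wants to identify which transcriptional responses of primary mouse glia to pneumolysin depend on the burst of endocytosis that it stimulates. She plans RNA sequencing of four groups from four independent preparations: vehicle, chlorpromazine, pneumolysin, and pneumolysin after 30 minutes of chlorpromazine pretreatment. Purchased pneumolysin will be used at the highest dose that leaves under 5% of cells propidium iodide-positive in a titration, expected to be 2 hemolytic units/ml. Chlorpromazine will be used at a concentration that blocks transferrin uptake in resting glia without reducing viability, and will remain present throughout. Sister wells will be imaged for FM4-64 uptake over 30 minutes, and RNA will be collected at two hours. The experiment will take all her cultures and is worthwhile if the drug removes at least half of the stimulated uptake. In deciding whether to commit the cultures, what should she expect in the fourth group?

Each treatment has been chosen to be tolerable alone, but the fourth group receives both, and both act on the plasma membrane. Pneumolysin binds cholesterol and opens pores about 25 nm across. A cell that excludes propidium iodide may still have been punctured, surviving because it sheds or internalizes damaged membrane quickly enough. The highest dose that leaves under 5% positive therefore lies close to where repair starts to fail.

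Now consider how much drug is present. Blocking transferrin uptake usually takes 10 to 30 micromolar chlorpromazine, thousands of times the likely toxin concentration. Because it is an amphiphile, it also concentrates in lipid by a factor of a thousand or more. Membrane lipid is roughly molar within the bilayer, so the drug could reach one to several molecules per hundred lipids. That is enough to change packing and curvature. It also accumulates in lysosomes and interferes with acid sphingomyelinase and calmodulin, both involved in responding to membrane injury.

Do her controls settle the matter? The viability test rules out simple drug toxicity, but resting cells have no pores to repair. The transferrin test shows that clathrin uptake is blocked, but uptake triggered by wounding often bypasses clathrin. The drug could even hinder pore formation, which would suppress transcriptional responses without showing that they need endocytosis. With so little repair capacity to spare, however, extra damage seems the greater risk.

That damage would confuse both readouts. FM4-64 entering a leaky cell can stain internal membranes, whose area is ten or more times that of the surface, so a minority of injured cells could hide real inhibition in the rest. By two hours, the RNA could reflect greater ion leakage and selective cell loss, which the drug-only group cannot correct for.

She should therefore expect a fourth group at real risk of increased permeabilization and death, without a clean halving of uptake. Extra injury is likely rather than certain, but the grounds for withholding the cultures are strong. She should first test the combination in a few wells, following propidium iodide for the full two hours and scoring FM4-64 only in cells that exclude it.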